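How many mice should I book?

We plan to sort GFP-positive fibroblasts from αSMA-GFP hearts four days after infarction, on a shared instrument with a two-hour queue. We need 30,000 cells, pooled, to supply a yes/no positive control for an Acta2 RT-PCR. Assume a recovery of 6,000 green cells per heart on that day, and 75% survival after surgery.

Best answer: Queueing may shift expression levels, but a present-or-absent control doesn't need them preserved exactly.

The subtler issue is selecting with a tool that reaches only part of a population. The remainder can distort any comparison, as when interneurons that escape a Cre deletion keep their receptor currents and mask its effect.

Your sort will have such a remainder. On day 4, about 80% of αSMA-positive cells lack GFP, probably because the reporter is slow, so the dark fraction can't serve as an αSMA-negative group. But you aren't using that fraction, or claiming that the green cells are representative. Nearly 90% of them contain αSMA, ample for your control, and your yield already counts only green cells.

Do the ordinary arithmetic. Dividing 30,000 by 6,000 gives five hearts, and allowing for survival gives seven mice. Book those, sort on GFP and pool.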